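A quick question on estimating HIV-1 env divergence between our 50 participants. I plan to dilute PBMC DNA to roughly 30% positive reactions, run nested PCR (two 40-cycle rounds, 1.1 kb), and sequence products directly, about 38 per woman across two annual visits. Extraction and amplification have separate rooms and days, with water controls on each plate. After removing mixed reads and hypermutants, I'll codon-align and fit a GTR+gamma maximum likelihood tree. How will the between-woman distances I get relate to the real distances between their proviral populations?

They should be close to the real distances for that stretch of env, among the non-hypermutated proviruses in blood, with no bias large enough to change your comparisons.

My first thought is whether 80 cycles could add enough polymerase errors to inflate them. That would be more of a concern if you cloned the products, since each clone carries its own mistakes. You are sequencing the whole product of a single template, so later errors are each too rare to affect the base call. An error in the first cycle or two will generally appear as a mixed position, and you are removing those reads. Even one surviving error per sequence would add only about 0.2% to a pairwise distance, whereas unlinked infections of the same subtype typically differ in env by roughly 8–15%, and different subtypes by more.

Then there are wells with more than one template. At 30% positive, Poisson statistics put about 83% of positive wells at a single copy. The rest will mostly give mixed reads, unless the templates are identical, in which case the sequence is right anyway. That leaves little room for PCR recombinants or repeated sampling of one molecule. Separate rooms and days, with water controls, make carry-over unlikely, and a stray sequence would usually stand out by clustering with the wrong woman.

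On the analysis side, removing hypermutants keeps APOBEC editing from lengthening branches, and GTR+gamma makes a reasonable correction for repeated substitutions at this depth. The exact values will depend a little on the model and the alignment of the variable loops. About 38 sequences per woman is ample for a mean distance, and a year's evolution, roughly 1% or less, is small beside the separation between women. I'd go ahead as planned.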